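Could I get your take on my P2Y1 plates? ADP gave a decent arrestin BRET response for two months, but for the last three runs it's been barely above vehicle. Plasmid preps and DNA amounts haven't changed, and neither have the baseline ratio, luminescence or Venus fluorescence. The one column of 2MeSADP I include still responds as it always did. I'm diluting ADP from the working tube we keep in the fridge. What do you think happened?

Your ADP working stock has most likely gone off. ADP hydrolyses in solution to AMP, which doesn't activate P2Y1, and any microbial growth in a repeatedly opened fridge tube speeds that up considerably. The normal 2MeSADP response, with unchanged expression and baseline, says the cells, constructs and reader are fine.

Make fresh ADP from powder and run full curves of old and fresh side by side, say 10 nM to 100 µM, with 2MeSADP as the reference. If fresh ADP restores the response, discard the tube and carry on. Don't rely on absorbance at 260 nm to check the old solution, because AMP absorbs just the same.

If fresh ADP is also weak, there are two other things to consider:

- The powder may have deteriorated, particularly if it has picked up moisture, or the stock concentration may be wrong. Try an unopened bottle or another lab's working stock, and check the calculation against the salt and hydration state.
- The assay may have lost some sensitivity that a saturating dose of the much more potent 2MeSADP conceals. A rightward shift in its full curve would reveal that. Denser cultures or leftover serum can increase nucleotide breakdown, so return to your original seeding density, wash into serum-free buffer, and try an earlier passage. If you use apyrase, wash it out thoroughly, especially if the lot has changed.

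For the replacement, make a 10 mM stock in buffer at about pH 7, checking the pH after it dissolves, and freeze single-use aliquots at −20 or −80 °C. Thaw one on the day, keep it on ice and discard the leftovers. If you need data meanwhile, 2MeSADP is a good reference agonist, provided you store it the same way.

I'd repeat the ADP measurements from those three runs and also plot the earlier EC50 values by date. A gradual rightward drift would mean the stock was fading before you noticed, and those potencies need repeating too.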